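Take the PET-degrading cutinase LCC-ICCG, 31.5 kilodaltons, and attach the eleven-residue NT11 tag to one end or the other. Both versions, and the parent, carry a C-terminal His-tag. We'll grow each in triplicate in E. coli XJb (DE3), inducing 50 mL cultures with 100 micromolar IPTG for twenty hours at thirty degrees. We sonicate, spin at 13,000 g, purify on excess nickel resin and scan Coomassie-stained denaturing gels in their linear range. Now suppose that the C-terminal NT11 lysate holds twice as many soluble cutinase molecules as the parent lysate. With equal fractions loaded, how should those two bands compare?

I'm tracing what could break the link between molecules in the lysate and stain in the band. Coomassie reports roughly protein mass, with some dependence on basic and aromatic residues. Eleven residues add about 1.3 kilodaltons to 31.5, or roughly 4%, so staining per molecule should barely change.

Could handling favour one version? Sonication and spinning come before the stated twofold difference, so only later losses matter. NT11 next to the His-tag might alter nickel binding, but it would have to halve recovery to erase the difference. That seems unlikely with a short, hydrophilic extension and excess resin. The cutinase has no ester bonds to attack in an agarose support, and adsorption to tubes should be small at these protein amounts and similar for both. Imidazole and SDS likewise treat them alike, and thorough heating in reducing sample buffer should unfold even this thermostable enzyme.

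I also wonder whether the tag could disturb folding or disulfide formation. That could matter for PET hydrolysis, which needs its own assay, but a denaturing gel stains active and inactive chains alike. Misfolding would change this comparison only if much of the already soluble protein aggregated during purification, and I have little reason to expect that from a small tag on such a stable fold.

With equal fractions loaded, I expect the C-terminal NT11 band to have about twice the parent's integrated intensity, nominally 2.1 times, and to run slightly higher, at around 33 kilodaltons.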